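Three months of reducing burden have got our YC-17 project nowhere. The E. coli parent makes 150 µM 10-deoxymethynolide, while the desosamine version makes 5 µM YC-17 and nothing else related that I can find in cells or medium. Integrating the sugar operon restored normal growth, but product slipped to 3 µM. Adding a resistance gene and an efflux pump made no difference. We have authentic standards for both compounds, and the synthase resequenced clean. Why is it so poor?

Most likely the desosamine strain barely makes aglycone, and I'd suspect sugar supply first. Adding a sugar pathway can collapse polyketide output without leaving aglycone behind, though why is unclear. You're missing 97% of your macrolide, and reducing burden hasn't helped.

Delete rmlC, wecDE and vioAB where present, since they drain desosamine's precursor, TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. Then try adding the sugar plasmid back. A tenfold gain is possible but not assured, so compare molar titres in triplicate with both the undeleted strain and the 150 µM parent.

Alternatively, YC-17 is being consumed or lost in workup. Feed 50 µM of each standard to separate induced cultures, with unfed and cell-free controls, and sample whole broth immediately and at 6 and 24 hours. Poor immediate YC-17 recovery implicates extraction, so work at pH 9. Gradual disappearance suggests modification, which calls for untargeted LC-MS.

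If the deletions don't help, compare soluble synthase, sfp and precursor genes with the parent, and rebuild from a verified producer.

If fed aglycone becomes YC-17 and persists, you can meanwhile make material using the two strains in sequence.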